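A physiologist would naturally assume that sorbitol is an inert filler for adjusting a bath's osmolarity. However, swapping it for glucose slows the contractions of isolated lymphatic vessels even at unchanged osmolarity, possibly because it is metabolised.

Sorbitol also supports wall-free fungal cells during DNA delivery. In Ilyonectria it nearly fails where mannitol works, and nobody knows why. The shared pattern is that a bulk ingredient helps decide the result.

Our users sometimes ask this:

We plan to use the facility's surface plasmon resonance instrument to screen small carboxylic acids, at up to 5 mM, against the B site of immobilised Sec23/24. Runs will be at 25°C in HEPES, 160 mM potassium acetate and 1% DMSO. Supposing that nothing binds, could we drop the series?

A negative result would rest on one concentrated, unvaried salt, and anything so plentiful can occupy sites it barely attracts. Acetate is your sorbitol, though here there is a specific suspect interaction: it binds the B-site arginines that recognise carboxylates on export signals and 4-phenylbutyrate. It could crowd out your compounds, so you might discard real ligands.

Before deciding, replace it with chloride, starting with 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Exchange the protein stock as well, keep DMSO matched, and balance any sodium salts with NaCl. Titrate 4-phenylbutyrate in both anions at equal ionic strength. If acetate competes, binding should look tighter in chloride.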